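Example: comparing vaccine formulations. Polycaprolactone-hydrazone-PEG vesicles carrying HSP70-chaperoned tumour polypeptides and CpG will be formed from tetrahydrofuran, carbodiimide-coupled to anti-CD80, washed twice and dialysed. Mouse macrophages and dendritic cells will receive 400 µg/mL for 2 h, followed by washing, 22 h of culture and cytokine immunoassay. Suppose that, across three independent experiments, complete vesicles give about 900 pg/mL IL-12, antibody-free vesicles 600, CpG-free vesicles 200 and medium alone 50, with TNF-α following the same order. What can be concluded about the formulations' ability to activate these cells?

Let's put up 50, 200, 600 and 900, and ask what else changes between the groups. Against medium, every vesicle preparation brings polymer, protein and possibly endotoxin, a familiar companion of HSP70. Could contamination be driving the response? Our CpG-free vesicles contain the same HSP70 and antibody and undergo the same processing, yet reach only 200. Those ingredients and their contaminants together add about 150 above medium, against 850 for the complete formulation. They might synergise with CpG, but cannot explain the large response alone. Residual solvent and coupling reagent should be slight after washing and dialysis, and are shared by that control too.

Now we compare 900 with 600. Equal vesicle mass need not mean equal CpG, particularly if the antibody-free batch skips the coupling step. To explain the gap by dose, though, we would need roughly 50% more CpG in the complete vesicles, or more if the response is saturating. Extra handling and added antibody mass would tend to lower CpG per milligram, so the likely error runs against the observed advantage.

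Finally, an antibody adds an Fc region and alters the surface as well as binding CD80. These cells carry Fc receptors, which could plausibly contribute to a 1.5-fold gain. That affects our explanation of the gain, but leaves the ranking of the formulations intact.

We can conclude that the complete vesicles activate these cells most strongly, as measured by IL-12 and supported by TNF-α. CpG makes the larger contribution, with IL-12 about 4.5 times that of CpG-free vesicles, while antibody conjugation gives about a 1.5-fold improvement. Attributing that improvement specifically to CD80 binding would require isotype-coupled vesicles, and antigen-specific T cell priming remains a separate question.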